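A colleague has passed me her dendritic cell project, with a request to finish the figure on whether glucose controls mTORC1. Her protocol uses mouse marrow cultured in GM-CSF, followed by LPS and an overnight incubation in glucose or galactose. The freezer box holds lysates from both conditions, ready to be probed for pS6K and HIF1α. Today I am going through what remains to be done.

What catches my eye is that every glucose-free sample contained galactose, so probably none of these cells was short of energy. LPS-activated dendritic cells on galactose cease making nitric oxide, which frees their respiration. That is enough to hold AMPK off and leave mTORC1 working.

Her lysates will therefore probably show preserved pS6K and missing HIF1α, and either band could fool me. The first would not mean that mTORC1 ignores glucose. The second would not mean that mTORC1 had shut down, because HIF1α has an additional, unresolved glucose requirement.

The figure needs new cultures in which glucose is simply lowered, with no sugar standing in for it.

First, I will let the cells activate with LPS in regular medium for 8 hours, as that stage depends on glycolysis. After washing, I will split them across 10, 3, 2, 1 and 0 mM glucose, all with dialysed serum. Although 2 mM is low enough to stop HIF1α accumulating, I must locate the mTORC1 cutoff myself.

I will repeat her 10 mM galactose condition beside these, since it reveals glucose requirements unrelated to energy stress. I also need glucose plus galactose, which ought to behave like glucose, and 20 nM rapamycin as my off reference.

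Some 20 hours after the switch, I will count live cells and probe each lysate for pACC, pS6K, pS6 and HIF1α. Rising pACC with falling pS6K in healthy low-glucose cultures would answer the question. RNA goes to Phd3 qPCR for HIF1α activity, as Hif1a itself is uninformative about the protein.

Finally, I will test my reading of galactose directly. Glycolysis (basal minus post-2-deoxyglucose acidification) should be down, and ATP-linked respiration (basal minus post-oligomycin oxygen use) should be up.

I am leaning on qualitative evidence from a single culture system at about one day. If pACC rises in my galactose dishes, I cannot assume that they compensated, and I will check their oxygen supply.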